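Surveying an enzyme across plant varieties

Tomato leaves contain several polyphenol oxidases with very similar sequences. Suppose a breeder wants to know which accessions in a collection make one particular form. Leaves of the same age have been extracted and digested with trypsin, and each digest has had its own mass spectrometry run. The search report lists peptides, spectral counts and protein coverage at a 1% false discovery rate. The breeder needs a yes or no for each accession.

Such reports arise from matching spectra to peptides and then assigning peptides to proteins. A plant lacking a gene can still be credited with several of its unique peptides, possibly through carryover or misassignment from relatives, although neither cause is proven. The false discovery filter does not prevent this. Accepting two peptides can therefore overcall presence, while demanding zero may never establish absence. Proceed as follows.

1. Retain peptides matching exactly one family member, and map them onto the mature enzyme.
2. Define the scorable region as all residues these peptides cover in at least one accession. Calculate each accession's coverage as 100 × residues covered by exclusive peptides / scorable residues. Exported coverage usually includes shared peptides and is unsuitable.
3. Compare counts for a fixed set of non-overlapping exclusive peptides spanning the region. Real protein gives substantial signal throughout, whereas background is scattered and faint. Estimate background locally, ideally from a known negative.
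4. Plot coverage against mean count, and set cutoffs in the gap between groups.
5. Call nearly complete, strong profiles present and patchy, trace profiles absent, even with several unique peptides. Leave others unresolved. Strong but partial signal may reflect a divergent allele, truncation or fusion.
6. Repeat for an abundant relative expected in every leaf. If it falls with the target, suspect loading or run quality.

The procedure requires clear positives and enough exclusive peptides. If accessions form a continuum, report abundance. Its error rates are unknown, so confirm representative calls by genomic sequencing, full-length transcripts or a specific antibody. Absence means no convincing evidence of intact protein and does not prove gene loss.

In tandem mass tag batches mixing positives and negatives, absent proteins can show nearly full coverage. There, compare intensities with known negatives in the same batch and confirm independently.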